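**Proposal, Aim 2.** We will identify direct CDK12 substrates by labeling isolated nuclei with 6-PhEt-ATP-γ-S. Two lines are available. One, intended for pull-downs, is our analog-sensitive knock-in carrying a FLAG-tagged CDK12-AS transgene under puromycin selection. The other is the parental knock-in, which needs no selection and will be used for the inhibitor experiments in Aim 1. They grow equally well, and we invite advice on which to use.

**Review.** The difference that counts is the amount of enzyme, because this aim measures product formed, whereas Aim 1 measures the consequences of activity lost. A native dose is ideal for the latter, but nothing guarantees that it will push products over an instrument's detection threshold.

The parental line will seem the more physiological choice. Yet endogenous CDK12-AS can respond properly to inhibitor and still miss most of the sites recoverable with extra kinase, including the polymerase II C-terminal domain. Probably the kinase is too scarce or its sites are already filled. Either way, you would understate its range of targets.

I favour the transgenic line, unless the parent turns out to give strong specific labeling and known substrates unaided. The supporting evidence is limited to one cell background, and excess kinase may label unnatural targets, so plan to compare candidates with phosphoproteomics of inhibitor-treated parental cells.

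Please also commit to three checks before mapping. Show by CDK12 immunoblot that the transgene really raises the total level. Show by FLAG immunoprecipitation that its product binds cyclin K. Finally, blot alkylated samples for thiophosphate ester alongside negative controls, and require clearly more specific signal from the transgenic nuclei than from the parent.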